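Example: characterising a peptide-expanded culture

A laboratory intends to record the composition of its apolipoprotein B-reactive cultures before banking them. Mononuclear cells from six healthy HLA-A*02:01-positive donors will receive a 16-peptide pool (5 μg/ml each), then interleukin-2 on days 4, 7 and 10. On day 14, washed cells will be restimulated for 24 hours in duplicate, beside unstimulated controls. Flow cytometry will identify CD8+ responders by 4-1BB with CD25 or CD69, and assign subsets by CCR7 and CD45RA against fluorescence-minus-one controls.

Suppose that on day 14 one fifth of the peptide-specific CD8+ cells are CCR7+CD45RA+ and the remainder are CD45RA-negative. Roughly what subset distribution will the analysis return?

We are reading the phenotype 24 hours after restimulation, so let's ask whether the assay changes what we want to record. To erase the double-positive fifth, those cells would have to lose CD45RA or CCR7 within a day. Replacing surface CD45RA takes several days and usually cell division, so we expect little loss. CCR7 can move faster on activation, but a modest intensity shift would mainly blur the boundary between central and effector memory. It is unlikely to remove the double-positive population.

Next, could our activation gate favour one subset? To drag 20% down to 10%, we would have to detect double-positive cells less than half as efficiently as the rest. These cells have had two weeks of culture with peptide and interleukin-2, and naive-like and memory CD8+ cells both induce 4-1BB well by 24 hours. Residual CD25 or CD69 alone won't admit bystanders, because we also require 4-1BB, and the unstimulated wells show the remaining background.

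So we should get back roughly what went in: about 20% CCR7+CD45RA+ and about 80% CD45RA-negative, the latter divided between central and effector memory gates. We would record the double-positive cells as naive-like or stem-memory-like, since these two markers don't establish antigen inexperience.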